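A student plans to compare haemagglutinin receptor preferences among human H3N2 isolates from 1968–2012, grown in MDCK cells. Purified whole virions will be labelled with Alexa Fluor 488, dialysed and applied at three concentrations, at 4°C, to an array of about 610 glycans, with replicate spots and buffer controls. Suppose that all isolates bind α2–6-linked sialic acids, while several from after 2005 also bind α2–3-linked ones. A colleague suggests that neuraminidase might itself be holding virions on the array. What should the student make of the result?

A glycan array reports where labelled particles remain after washing, without identifying which protein holds them there. Influenza virions carry two proteins that recognise sialic acid. Neuraminidase normally cleaves it and lets go, but a neuraminidase that binds well and cleaves poorly can act as an attachment protein, especially with many copies per particle.

Could that apply here? It could, because H3N2 viruses from about the mid-2000s onward readily acquire neuraminidase substitutions at residue 151 during MDCK passage. These reduce cleavage and allow attachment to sialic acids, notably α2–3-linked ones. The dates, host cells and linkage therefore all fit the colleague's suggestion. Working at 4°C slows cleavage without preventing binding, and replicate spots, buffer controls and a concentration series would look equally convincing whichever protein was responsible.

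The student can report that these virions bind α2–3 glycans, but should not conclude that haemagglutinin broadened its specificity. The α2–6 binding shared by all isolates is the expected haemagglutinin pattern and is much less suspect.

The next step is to run the arrays with and without oseltamivir carboxylate or zanamivir, which occupy the neuraminidase active site. If α2–3 binding disappears while α2–6 binding remains, neuraminidase was responsible. If it persists in an inhibitor-sensitive virus, haemagglutinin becomes the likely source, which recombinant haemagglutinin could confirm. Sequencing the stocks, including minority variants, and any original specimens would show whether the trait arose in culture.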